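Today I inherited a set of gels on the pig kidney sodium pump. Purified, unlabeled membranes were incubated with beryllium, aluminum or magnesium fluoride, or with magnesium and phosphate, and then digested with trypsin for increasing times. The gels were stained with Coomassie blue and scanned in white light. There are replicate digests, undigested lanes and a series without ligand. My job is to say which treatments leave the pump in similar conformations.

The main thing is to compare cleavage patterns at matched digestion times, with all three fluorides included. I would hold aluminum fluoride back if conformation were being read from FITC emission, since it can quench that dye and imitate a structural change. These membranes carry no label, and my signal is stained protein, so that concern does not apply.

I will subtract local background and measure the intact alpha subunit in every lane, staying within the stain's linear range. The fraction remaining is its intensity divided by that in the undigested lane on the same gel. Where the loss looks exponential, I will fit fraction remaining = exp(−kt) and compare k across replicates.

Then I will line up the fragments by size. Treatments giving similar fragments at similar rates get grouped together, with the magnesium and phosphate series as my E2P reference and the ligand-free series as my baseline. If aluminum fluoride reproducibly differs, I will report that as I would for any ligand. My conclusions will concern exposure of cleavage sites, since matching digests do not prove identical structures.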